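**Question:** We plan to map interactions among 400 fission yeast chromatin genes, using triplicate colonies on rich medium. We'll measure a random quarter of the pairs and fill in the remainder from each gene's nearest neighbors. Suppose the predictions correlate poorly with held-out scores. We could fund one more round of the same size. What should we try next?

**Best answer:** Look at how much evidence lies behind the word "nearest". Whenever items are matched on independently sampled observations, only the observations they have in common count. Sample a quarter for each, and just a sixteenth coincide, so the apparent best match may be an accident.

Your genes would have about 25 partners in common. Poor predictions could therefore reflect badly chosen neighbors, and you might abandon a map that is quite predictable. Complete profiles for a reference set would supply over 50 common partners if they replaced your first round, but adding them afterward would bring you to only about 73, versus about 100 from scattering another quarter of the pairs, so the case for a panel is strongest before you start.

In budding yeast, such a panel can beat scattering once at least half the pairs are missing, probably for this reason. Other labs report mixed results, and for your organism it's only a suspicion. Test it by repeatedly masking the closest dense map available, comparing a second scattered round with a panel round. If you can, compare first-round designs too, before spending anything.

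If the panel wins, pick 51 genes at random and cross them with all the others and with each other. That needs at most 19,074 pairs, leaving nearly 900 for random nonpanel pairs. Withhold those from neighbor finding and prediction features, and judge accuracy on them.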